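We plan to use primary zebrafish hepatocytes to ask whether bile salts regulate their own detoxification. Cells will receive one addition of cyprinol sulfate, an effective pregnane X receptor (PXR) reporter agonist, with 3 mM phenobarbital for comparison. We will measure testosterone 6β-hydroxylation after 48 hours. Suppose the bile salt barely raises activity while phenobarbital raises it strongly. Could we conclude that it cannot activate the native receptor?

That inference treats the dose added as the dose experienced, in two quite different kinds of cell. Wherever one cell type can dispose of a compound faster than another, a small response may reflect brief exposure even though the compound works well at its target.

Handling bile salts is a hepatocyte's ordinary work, so your single addition may not last. This explanation has not been tested, but the outcome you describe is the expected one, and you could wrongly discard a real ligand. Androstanol also falls short: it beats phenobarbital in the reporter, yet reaches only about half its hepatocyte activity, despite fish lacking phenobarbital's usual mediator, the constitutive androstane receptor.

PXR reporters indicate the effective concentrations reasonably well but can misorder the maximal responses, so you could claim only weak induction under that dosing regimen. To go further, run a series around the bile salt's reporter half-maximal concentration, assay parent compound in the medium at the start and during the 48 hours, and replenish it in parallel wells. If depletion is responsible, the compound should disappear and replenishment should strengthen induction.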